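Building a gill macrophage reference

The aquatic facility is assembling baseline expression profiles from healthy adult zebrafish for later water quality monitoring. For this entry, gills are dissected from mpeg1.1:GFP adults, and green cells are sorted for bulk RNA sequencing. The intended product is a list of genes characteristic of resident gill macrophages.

1. Sequence a pilot sort as single cells, because genuine GFP does not establish identity. Even five-day larvae contain metaphocytes, NK-like cells, neutrophils and dendritic-like cells that transcribe *mpeg1.1* and survive autofluorescence gating. Gill proportions need their own measurement.
2. Locate those groups using *epcam*, *eomesa*, *mpx* and *flt3*, respectively, so their genes aren't credited to macrophages.
3. Proceed to bulk only if an additional reporter, such as *mfap4*, demonstrably removes them, since its specificity here is uncertain.
4. Otherwise, build the reference from single-cell macrophage counts summed per fish, which excludes the other groups.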